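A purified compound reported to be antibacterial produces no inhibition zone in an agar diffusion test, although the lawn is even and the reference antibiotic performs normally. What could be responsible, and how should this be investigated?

The likeliest explanation is that the compound diffuses poorly or that too little was applied. Hydrophobic compounds precipitate or stay on the disc, while cationic ones bind to agar and paper, which is why colistin is tested in broth. The normal reference zone shows that the assay works, but says little about whether it suits this compound. Other possibilities are an insensitive strain, an unsuitable medium or a degraded sample.

Start by comparing your conditions with the original report, especially the strain, dose, solvent and method. Activity against Gram-positive bacteria often fails to carry over to Gram-negatives, and some compounds need a supplement, as daptomycin needs calcium.

The most informative experiment is broth microdilution. Test twofold dilutions from 128 µg/mL in cation-adjusted Mueller-Hinton broth, with about 5 × 10⁵ CFU/mL, for 16 to 20 hours at 35 °C. Include the reported strain if possible, the reference antibiotic, and growth, sterility and solvent controls, keeping DMSO at about 1%. Use polypropylene for sticky or cationic compounds, and include uninoculated compound wells so that precipitate isn't mistaken for growth. On the same day, spot 5 µL containing 1, 10 and 50 µg directly on a lawn, beside a solvent spot.

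Inhibition in broth, or clearing confined to the spots, points to a diffusion or dose problem, and you can simply report the MIC. If you need a plate assay, try a higher load in wells, agarose in place of agar, and two hours of prediffusion at 4 °C. For a hydrophobic peptide applied in organic solvent, try lower loads too, covering 0.05 to 100 µg per well at constant volume, because its zone can vanish at high doses. How often this happens is unknown, but a zone from a dilution beside a blank well of the same stock would reveal it.

If both tests are negative, check identity and purity by LC-MS, confirm that the material really dissolved, and retest a fresh, unfiltered stock, since filters can retain it. Should intact compound still fail under the published conditions, the reported activity may have come from a potent impurity. Request the authors' sample for comparison or, if you purified it yourself, assay the crude material and side fractions to see where the activity went.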